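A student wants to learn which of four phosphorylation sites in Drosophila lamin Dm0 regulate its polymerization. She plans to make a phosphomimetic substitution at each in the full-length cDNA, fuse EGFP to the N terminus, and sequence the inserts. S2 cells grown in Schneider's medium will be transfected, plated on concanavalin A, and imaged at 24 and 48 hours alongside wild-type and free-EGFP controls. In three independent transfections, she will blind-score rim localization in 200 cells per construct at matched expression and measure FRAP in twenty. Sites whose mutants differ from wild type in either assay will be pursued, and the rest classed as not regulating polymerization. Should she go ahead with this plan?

Rim fluorescence reports where EGFP-lamin accumulates, and FRAP reports how quickly it exchanges. Both relate to polymerization, so the question is what a mutant that polymerized poorly would look like in these cells.

It could look quite normal. Full-length Dm0 keeps its nuclear localization signal and farnesylated CaaX tail, which help bring it to the inner nuclear membrane without assembly. S2 cells also have a complete lamina of endogenous Dm0. A mutant that cannot build filaments alone may still pair with wild-type molecules or attach to the existing network, giving both a clean rim and slow recovery. FRAP should catch a severe failure to incorporate, but could miss a rescued defect. Matching expression does not remove the wild-type partner, and free EGFP, being soluble, does not show how an assembly-defective lamin would behave.

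Other worries are smaller. The N-terminal tag leaves CaaX processing intact and is shared with the wild-type control. Overexpression aggregates are reasonably handled by matching expression, and concanavalin A spreads all the cells alike. However, an acidic residue imitates phosphate imperfectly, and sites may act together, which further weakens a negative result. A positive could reflect altered import or chromatin binding, but follow-up would sort that out.

I am fairly confident that the plan risks discarding real regulatory sites, so I would make two changes. First, test all four mutants as purified proteins alongside wild type, using sedimentation under assembly conditions and electron microscopy to distinguish polymers from aggregates. That measures assembly without a membrane anchor or an existing lamina. Second, she should record sites that look normal as having no detectable effect in these assays, leaving their regulatory role open. The imaging can then go ahead as a test of incorporation into the lamina.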